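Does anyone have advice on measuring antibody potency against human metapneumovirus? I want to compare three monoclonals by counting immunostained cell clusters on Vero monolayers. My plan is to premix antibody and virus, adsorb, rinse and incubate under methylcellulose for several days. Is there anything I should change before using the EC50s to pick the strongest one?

Include antibody in the methylcellulose at each well's premix concentration. Clusters grow after your rinse, so removing antibody could hide activity against spread. With some influenza viruses, washout raises one stalk antibody's EC50 about 3- to 17-fold, although metapneumovirus needs its own check. Run triplicate curves with and without overlay antibody, each with untreated controls, and compare the EC50s. Keeping antibody present measures inhibition of entry and spread together, so report the timing and avoid calling it inoculum neutralization. Pick your monoclonal from those continuous-exposure curves.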